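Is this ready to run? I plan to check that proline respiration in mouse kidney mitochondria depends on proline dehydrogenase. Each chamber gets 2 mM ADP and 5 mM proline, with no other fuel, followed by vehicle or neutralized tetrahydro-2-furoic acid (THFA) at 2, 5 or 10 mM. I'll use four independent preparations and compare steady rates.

Best answer: People often worry about glutamate and malate masking proline's contribution, but you're adding neither.

You are judging an enzyme's involvement by drug sensitivity, which can give a false negative when a drug's activity varies by organ. Proline dehydrogenase has a known example. S-5-oxo at 10 mM inhibits respiration in mouse liver mitochondria but, for reasons unknown, leaves kidney about where it was. Anyone treating that resistance as proof would wrongly discount the enzyme.

That error requires an inhibitor that fails in the tissue at hand, and your plan contains none. THFA inhibits in mouse kidney as well as liver, over your dose range and at your proline concentration. Run it as written, and expect progressively lower rates from 2 to 10 mM relative to vehicle.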